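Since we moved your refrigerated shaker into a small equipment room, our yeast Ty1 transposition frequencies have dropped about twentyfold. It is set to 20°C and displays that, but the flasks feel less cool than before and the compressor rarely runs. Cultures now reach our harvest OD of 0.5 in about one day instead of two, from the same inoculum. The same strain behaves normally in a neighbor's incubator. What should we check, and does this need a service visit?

Your cultures are very likely running well above 20°C. Growth twice as fast suggests the upper twenties or warmer, where Ty1 transposition falls sharply. Because the compressor rarely runs, we suspect the controller is reading too low, from a sensor disturbed in the move or a changed calibration offset. A hot room alone would make it run almost constantly.

Put an independent thermometer in a flask of water and shake it overnight at your usual settings. Meanwhile, check the offset against your records, confirm that refrigeration is enabled, and make sure the chamber fan runs and nothing blocks the sensor or vents. Check room temperature and clearances against the manual too.

If the water is more than about 2°C above the display and no setting or obstruction explains it, book a service visit for the sensor and controller. Send us both readings and the serial number, and avoid compensating with a lower setpoint, as the error may drift. If it reads 20°C, log for two days with the room door shut to catch intermittent warming.

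Use your neighbor's incubator until the flask holds within 1°C of the setpoint, and repeat the assays run since the move.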